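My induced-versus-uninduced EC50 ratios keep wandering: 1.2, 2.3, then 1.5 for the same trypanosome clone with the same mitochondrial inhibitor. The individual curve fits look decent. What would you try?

I'd first standardize the state of the cells and the induction, then run three or four more paired experiments. Your ratios average about 1.6-fold geometrically, and this much scatter is quite plausible when dividing two EC50s. There may well be a modest effect, but three runs don't establish it, and good fits say little about variation between days.

Before repeating anything, plot the six EC50s by date. If mainly the induced values move, suspect variable knockdown. Use fresh tetracycline at 1 µg/mL, fix the preinduction time (48 hours is a reasonable start, though stable complexes may need about four days), maintain it in the assay, and save a pellet each time to check depletion. Start from an early freeze, since RNAi responses can fade with passage. If the uninduced values move, suspect culture density or leaky expression, and use one batch of tetracycline-free serum.

Unequal growth is the next suspect, because cell number affects apparent potency and an overgrown control saturates the readout. For bloodstream forms, keep starter cultures below a million cells per mL and seed about 2,000 to 5,000 per mL for a 72-hour assay. Check once that signal is proportional to cell number, and normalize each condition to its own solvent wells. If induction itself slows growth, induce for less time or use growth-rate-corrected values.

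Then tighten the drug handling. Put both conditions on the same plate, feed them from one twofold dilution series made from a single-use aliquot, keep solvent constant, and fill the edge wells with medium. Make sure both plateaus are covered, since a poorly defined bottom can move the EC50 while the fit still looks fine.

Splitting one culture pair across two independently prepared plates is the quickest diagnostic. Disagreement points to handling, while agreement points to differences between days. Analyze the log ratios and report the geometric mean with its confidence interval, keeping all valid runs. If the shift stays marginal, test a second clone, with parental cells plus and minus tetracycline as a control.

If you're using oligomycin to detect FoF1-ATPase loss in bloodstream forms, even a strong knockdown may shift it only slightly. In that case, pilot carboxyatractyloside alongside it, using threefold steps reaching the millimolar range. It blocks the carrier that supplies the enzyme with ATP and can give a much larger shift relative to the scatter.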